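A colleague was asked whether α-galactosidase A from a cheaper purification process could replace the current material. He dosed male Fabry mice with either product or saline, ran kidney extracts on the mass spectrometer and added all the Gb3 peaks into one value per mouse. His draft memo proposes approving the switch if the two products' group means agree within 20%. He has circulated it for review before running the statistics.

This rule could approve a distinctly weaker product. In Fabry mouse kidney, Gb3 bearing one or two additional ceramide hydroxyls stays almost unchanged by enzyme, creating a floor at about half the saline total. If the products left 8% and 24% of the other half, totals would be 54% and 62%. A threefold gap would pass.

The essential revision is to apply a justified acceptance margin to non-hydroxylated Gb3.

First, confirm that acquisition covered all three hydroxylation classes across roughly C16–C26, with unsaturated forms. The usual d18:1/16:0 species (1023.67, neutral) is non-hydroxylated, and successive hydroxyls add 15.9949 Da each. Suitable targeted transitions will do, as will high-resolution scans of protonated ions at m/z 750–1600 and 2 ppm. A sodium-adduct assay must exclude potassium adducts, which fall within 0.021 Da of apparent hydroxylation.

Next, settle the peak list from pooled control and treated kidney, classifying by structure before any comparison. Convert peaks to amounts using the internal standard, express them per milligram of protein, and add them by class within each mouse.

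Then calculate the new-to-current ratio of geometric means for the non-hydroxylated class. Its whole confidence interval should lie inside the margin. Tabulate percent remaining (100 × treated/saline) for all three classes and the total, since the resistant lipid remains a burden.

Before signing off, verify that both hydroxylated classes track saline, reporting any reduction, and that grouping by chain length or double bonds explains less. Add wild-type tissue if available. Two products that both reach normal levels need testing at a lower dose before they can be called interchangeable.

The memo should acknowledge that this pattern rests on sparse, short-term evidence in males and that improved discrimination has yet to be shown experimentally. It should also leave open whether the residue reflects inaccessible cells or inefficient hydrolysis.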